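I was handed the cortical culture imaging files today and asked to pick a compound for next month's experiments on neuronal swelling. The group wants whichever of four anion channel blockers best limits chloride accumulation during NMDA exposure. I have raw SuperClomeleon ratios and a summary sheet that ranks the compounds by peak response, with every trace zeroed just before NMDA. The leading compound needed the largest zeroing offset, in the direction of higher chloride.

That offset worries me, because our leader may be loading the cells before NMDA arrives. If it depolarizes them, chloride can enter by unblocked paths, and zeroing would hide the load. Before blaming pH, I'll apply each compound alone in normal and 8 mM chloride, substituting gluconate and tracking pH. An offset that disappears suggests influx. I'll also look for depolarization in current clamp, then hold voltage steady to test that still uncertain link. If the loading is real, I'll rank by baseline shift plus evoked rise, both converted to concentration.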